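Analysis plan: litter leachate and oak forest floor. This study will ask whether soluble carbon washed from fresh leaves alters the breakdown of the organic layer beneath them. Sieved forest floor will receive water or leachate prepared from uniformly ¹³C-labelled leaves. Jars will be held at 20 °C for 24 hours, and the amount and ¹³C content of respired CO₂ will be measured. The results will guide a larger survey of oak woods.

Rationale. Native respiration will not be the sole measure of breakdown. A strong glucose pulse makes it fall by roughly 10–30% in spruce organic soil over a day, while gross nitrogen mineralisation grows about three- to tenfold. That nitrogen more likely comes from microbes attacking organic matter than from reuse of their own stocks. Oak material given leachate may show a similar conflict, so we will test for it.

Design. Water, a realistic dose and a high dose, expressed as carbon, will be run in triplicate across one gas set and three extraction sets. Each jar will hold 10 g moist soil and receive 1.0 mL of treatment solution, followed by 0.5 mL of 99 atom% ¹⁵NH₄Cl supplying 3.2 mg N per kg. Leachate nitrogen will be measured, since it can also supply ammonium, and fresh mineral nitrogen removes the 24-hour mineralisation rise at low glucose doses in spruce soil.

Sampling. Gas will be analysed at 0, 4 and 24 hours. On each occasion one extraction set will be shaken for an hour with 50 mL of 1 M KCl per jar and filtered. Ammonium will be diffused onto acid traps using 0.2 g MgO and about 72 hours of shaking, then analysed for amount and ¹⁵N.

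Calculations. With A as atom% ¹³C of leachate or respired CO₂:

Native CO₂ = total CO₂ × (A_leachate − A_amended)/(A_leachate − A_control).

With M as ammonium-N per soil mass, E as its ¹⁵N atom% excess and t as time:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Rates will be calculated only where ammonium remains measurable, and only within the day, given the assumptions of constant rates and no return of immobilised label.

Decision rule. If the fluxes diverge, our provisional approach will be to report carbon and nitrogen priming separately as amended minus control. The survey will then include ¹⁵N, and we will assign no direction to breakdown without measuring microbial biomass nitrogen and protein depolymerisation.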